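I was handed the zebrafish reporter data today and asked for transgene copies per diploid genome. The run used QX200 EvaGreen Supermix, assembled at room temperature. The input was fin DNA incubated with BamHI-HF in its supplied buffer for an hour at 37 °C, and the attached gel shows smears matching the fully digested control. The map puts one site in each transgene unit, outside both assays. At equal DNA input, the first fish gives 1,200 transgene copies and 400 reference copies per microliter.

These insertions often form tandem arrays, so I need the units to have entered droplets separately. Anything still joined would count once and pull my estimate down. That would worry me if the only opportunity for cutting had been a short wait in the supermix, where BamHI-HF can do very little at room temperature. In that case I would want bench and 37 °C incubations compared on a gel.

Here, though, the DNA was cut beforehand in the proper buffer, and the digestion was verified. The site is in the right place to separate the units without destroying either target. The temperature at which someone later assembled the PCR has no bearing on those cuts. I have no reason to add an incubation or repeat the plate.

I will do the usual review of droplet numbers, thresholds and blanks, then use the ordinary ratio. The reference has two copies per diploid genome, so the first fish has 2 × 1,200/400 = 6 transgene copies. I will report that with its confidence interval and treat the remaining fish the same way.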